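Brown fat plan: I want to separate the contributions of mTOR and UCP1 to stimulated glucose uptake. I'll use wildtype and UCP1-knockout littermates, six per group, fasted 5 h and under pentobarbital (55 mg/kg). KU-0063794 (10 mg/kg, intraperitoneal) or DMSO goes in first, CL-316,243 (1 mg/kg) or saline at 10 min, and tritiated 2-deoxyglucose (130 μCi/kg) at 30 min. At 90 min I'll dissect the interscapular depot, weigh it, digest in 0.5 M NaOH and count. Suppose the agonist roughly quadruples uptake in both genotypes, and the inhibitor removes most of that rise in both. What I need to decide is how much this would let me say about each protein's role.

Deoxyglucose is taken up, phosphorylated and trapped, so counts per milligram reflect glucose uptake over the final hour, whether or not the tissue makes heat. The knockout tests the need for UCP1, while KU-0063794 inhibits the kinase in both mTOR complexes.

Could pentobarbital suppress brown fat enough to hide a genotype difference? It lowers central sympathetic drive, but CL-316,243 acts directly on adipocyte receptors, and brown fat remains responsive to agonists under barbiturates. All groups share the anaesthetic, and a fourfold rise leaves ample room to see a major loss.

The result would let me say that UCP1 is not required for acute β3-stimulated glucose uptake, and that most of the response depends on mTOR activity, as judged by inhibitor sensitivity, with or without UCP1. That claim concerns mTOR in the whole animal, without assigning a complex or cell type. I'll report the agonist-minus-saline increment for each genotype and pretreatment with confidence intervals, since six per group could miss a small UCP1 contribution.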